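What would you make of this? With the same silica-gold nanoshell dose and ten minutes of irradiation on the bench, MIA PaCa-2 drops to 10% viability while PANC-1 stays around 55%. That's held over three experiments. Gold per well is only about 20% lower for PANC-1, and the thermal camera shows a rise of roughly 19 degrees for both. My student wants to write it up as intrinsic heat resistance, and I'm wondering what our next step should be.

Heat resistance is plausible, but I'd test it without particles before writing that. Put both lines in a water bath at 37, 43, 46, 49, 52 and 56 °C for ten minutes, with a thermocouple in a spare well. Read viability at 24 and 72 hours, then confirm by colony formation. If PANC-1 tolerates more heat, and mimicking the laser's temperature curve reproduces the gap, your student has a case.

Check the absolute temperatures in your existing runs too. A 19 degree rise means 41 °C from room temperature but 56 °C from the incubator. Above 43 °C, each degree roughly doubles thermal dose, so always irradiating one line first, while warmer, could explain the gap. Fix the starting temperature, ideally at 37 °C, and alternate the order. A warmer start can make the laser alone harmful, so first retitrate on particle-free cells from about a tenth of your bench power.

If the bath kills both equally, look next at where the gold sits, since the camera only sees the liquid surface. Measure gold per cell after washing, check its distribution by dark-field microscopy, and repeat at matched loading and confluence, with laser-only and particle-only controls.

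Add a live/dead image of each whole well. Survivors around the rim suggest incomplete beam coverage, while scattered survivors suggest uneven uptake or real tolerance. It will also show whether a metabolic assay is exaggerating the difference.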